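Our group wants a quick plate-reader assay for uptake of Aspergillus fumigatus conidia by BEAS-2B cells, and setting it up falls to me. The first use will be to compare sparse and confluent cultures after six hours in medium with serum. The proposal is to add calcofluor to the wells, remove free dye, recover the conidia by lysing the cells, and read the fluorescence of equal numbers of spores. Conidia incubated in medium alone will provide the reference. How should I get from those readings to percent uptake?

The usual calculation treats signal lost relative to the cell-free reference as the internalized share, and its flaw is assuming that external spores stain equally well with and without host cells. By flow cytometry, most conidia on BEAS-2B cells in serum score as calcofluor-negative while still outside. That finding comes from a different instrument, but my reader would be summing light from the same sort of spores, so I can't interpret missing signal as entry.

Matching the reference for time and medium still leaves out the cells. Dropping serum is no way out either, since it doesn't give clean internal and external populations. I need to see where the spores lie.

1. I'll grow sparse and confluent cultures on glass and add conidia stained with calcofluor in advance, so that the dye only helps me find them. It isn't established whether that pretreatment changes uptake, which I'll note in the methods.
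2. After six hours I'll wash and fix, then give the cells 30 minutes in fluorescent wheat germ agglutinin at 5 µg/mL to show their membranes.
3. I'll take confocal z-stacks from beneath the cells to above them. One plane could make a spore resting on top look swallowed.
4. I'll call a conidium internal only if it is within the cell outline in all three dimensions.
5. I'll divide internal conidia by all cell-associated conidia and multiply by 100. Too many wash away for the inoculum to be the denominator.
6. To test the group's shortcut, I'll also set up parallel three-hour cocultures for the reader and the microscope, prelabeling only the spores for imaging. Apparent uptake well above the imaged fraction will mean that the reader overcounts.

The plate assay can have a place if external spores in coculture stain reliably and its answers agree with imaging. For the density comparison, I'm going with the z-stacks.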